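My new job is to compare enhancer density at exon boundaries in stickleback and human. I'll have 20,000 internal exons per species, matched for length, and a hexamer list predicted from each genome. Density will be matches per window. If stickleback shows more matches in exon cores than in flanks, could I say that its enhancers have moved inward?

Unequal exon length is the obvious objection, but the matching deals with that.

What bothers me is that each population supplies its own unverified yardstick. A distorted yardstick makes an ordinary population look exceptional. If the stickleback predictions happened to favour sequence typical of exon interiors, I would see an inward shift with no enhancer having moved.

This is only a suspicion for stickleback, but zebrafish's own list probably misleads in that way. Its mostly C-rich, A-poor hexamers favour amino acids avoided near boundaries, although its boundaries are very like those of mammals.

So I'll first set my list's base composition beside coding sequence and verified enhancers. Next I'll measure amino acid slopes against boundary distance, without motifs, and rank-correlate them with representation in the list. Odd composition and a positive correlation, alongside human-like slopes, would implicate the list. I would then try the shared motifs and the human list on both species, after checking that each gives a negative correlation.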